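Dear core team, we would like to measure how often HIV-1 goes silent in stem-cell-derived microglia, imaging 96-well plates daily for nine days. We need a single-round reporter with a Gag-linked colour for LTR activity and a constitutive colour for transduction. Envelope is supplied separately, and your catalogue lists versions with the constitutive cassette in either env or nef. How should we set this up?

Dear colleagues, the main choice is which sequence to give up for the marker. A part that is expendable for one purpose may be needed for another, and losing both invites the wrong explanation. Mutating an intramembrane protease's catalytic aspartates, for example, can also disrupt its protective binding to a partner, so cleavage gets credit for what binding did.

You can spare envelope, but its gene also contains the tat/rev intron. A cassette in that intron can starve the reporter of Tat and Rev, which it needs to transcribe and export Gag RNA. You might then credit microglia with silencing caused by the construct. This can happen in T cells, although not every laboratory sees it, and it needs testing in your cells.

We recommend the version with its cassette downstream of the second tat and rev exons, despite losing Nef. Start by transfecting it and its parent in parallel and measuring spliced tat/rev against gag. Include the env version if you need Nef: low RNA together with a weak response to ordinary stimulation would suggest a defect. Then run a dose series, comparing constructs at the same percentage of transduced cells, as larger doses tend to leave proportionally fewer silent.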